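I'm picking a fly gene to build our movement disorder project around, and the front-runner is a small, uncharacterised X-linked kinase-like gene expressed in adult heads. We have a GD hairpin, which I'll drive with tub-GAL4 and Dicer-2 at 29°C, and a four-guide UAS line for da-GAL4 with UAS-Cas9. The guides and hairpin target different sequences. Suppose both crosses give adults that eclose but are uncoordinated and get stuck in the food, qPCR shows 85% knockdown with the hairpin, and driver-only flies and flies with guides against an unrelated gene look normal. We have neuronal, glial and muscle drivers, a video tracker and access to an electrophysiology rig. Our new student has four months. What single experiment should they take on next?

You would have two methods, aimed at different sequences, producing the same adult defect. How much that match is worth depends on how many ways there are to produce it. Damage to nerves, muscle, cuticle or metabolism can all leave adults floundering in food, so two unrelated side effects could look the same. Dicer-2 at 29°C strengthens unintended silencing along with intended silencing, and four guides give several chances of damage beyond the gene. Neither your controls nor the knockdown measurement excludes these possibilities.

This does not show that the result is false, and I can't put a probability on it. It does mean that tracking, recording or tissue mapping could yield tidy data about a side effect. The prediction still untested is that a fly born without the gene will have the same trouble moving.

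Have the student make and score a germline knockout. Your guide line crossed to germline Cas9 should yield deletions within a few generations, and males need only one mutant X. Use two independently derived, sequence-verified nulls with the editing transgenes crossed out, and collect adults before they can sink into the food. Compare their movement with matched controls at the temperatures used before. Build the project on this gene only if the defect reappears. I am confident in that priority, while the outcome remains open.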